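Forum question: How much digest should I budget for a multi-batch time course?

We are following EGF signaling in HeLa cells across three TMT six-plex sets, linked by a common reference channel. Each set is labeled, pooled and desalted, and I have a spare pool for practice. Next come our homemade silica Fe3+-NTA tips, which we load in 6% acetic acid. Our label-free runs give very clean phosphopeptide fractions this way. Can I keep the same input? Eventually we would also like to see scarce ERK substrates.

Best answer: Load in 0.5% acetic acid. Although TMT leaves phosphates untouched, tagged phosphopeptides tend to pass through Fe3+-NTA under conditions that retain untagged ones, including your 6% buffer. A clean eluate will not reveal this, and neither will reporter ratios, since all channels are lost together.

1. Bring 250 µL of glacial acetic acid to 50 mL with water, adding no acetonitrile. The pH should be about 3.
2. Equilibrate the charged tip with this solution, dissolve the pool in it, and load. Save the flow-through and all washes.
3. Wash with 1% trifluoroacetic acid in 80% acetonitrile, followed by 0.5% acetic acid.
4. Elute with 200 mM ammonium dihydrogen phosphate, then desalt.

Before committing the real sets, divide your spare pool between the old and new buffers. Compare phosphopeptide counts, specificity and precursor areas of shared peptides. Dry and desalt the saved fractions, then enrich them again in the mild buffer. Each peptide's recovery is roughly E/(E+F), with E its area in the first eluate and F its area in the second. That figure runs high because it ignores anything that never binds. For an absolute value, compare TMT-labeled standards spiked before and after enrichment.

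Your budget is then usual input × unlabeled recovery / labeled recovery.

For ERK substrates, give one channel of a future set to digest phosphorylated by ERK in vitro. Begin with 25 µg per channel and quantify by MS3. Discard peptides whose sample reporters are at noise level or whose carrier-to-sample ratio reaches 100. With a basophilic kinase, you would phosphorylate before trypsin destroys the motifs.

Support for this recipe is limited to human digests, six-plex reagents and tips like yours, and 0.5% may not be optimal. Check TMTpro or other resins separately. TiO2 also loses tagged phosphopeptides, but this recipe does not carry over to it.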